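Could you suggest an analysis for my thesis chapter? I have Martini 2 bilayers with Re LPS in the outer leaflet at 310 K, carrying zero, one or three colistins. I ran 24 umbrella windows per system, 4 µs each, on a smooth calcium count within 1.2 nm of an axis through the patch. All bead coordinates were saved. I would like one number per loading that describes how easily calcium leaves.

Most people would verify overlap, run WHAM and compare curvatures. Here that risks the wrong sign. Martini 2 headgroups and their water can turn glassy when calcium is withdrawn, colistin lets this happen after less withdrawal, and convergence tests can miss it.

Spend your first effort on mobility. Take the fourth microsecond of each window and make three averaged lateral maps, showing calcium, LPS core and interfacial water. Moving beads wash out, so a speckled water map is your best clue. Next, calculate how far each lipid A phosphate strays from its mean position, as a root mean square. Graph the average against ξ = N/(πr²), with N your count and r = 1.2 nm. Flag speckled windows that fall below an unrestrained run without colistin.

Afterward, build the profiles and fit F = k(ξ − ξ₀)² + c around each minimum ξ₀. Your number is k, and smaller means easier removal. It speaks to displacement only across a range unflagged in all three systems. Even that safeguard is unproven, so budget for atomistic runs with and without peptide, screened likewise.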